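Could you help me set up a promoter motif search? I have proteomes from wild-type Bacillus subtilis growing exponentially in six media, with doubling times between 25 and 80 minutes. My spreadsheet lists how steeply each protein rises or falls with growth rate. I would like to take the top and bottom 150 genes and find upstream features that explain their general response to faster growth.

Rebuild the ranking first. Slopes from one experiment often change sign in another, so your lists could conceal or invert a real motif association.

Gather all wild-type, steady-state B. subtilis datasets covering at least a twofold growth range. Fit log copy fraction against growth rate in each separately, keeping laboratory offsets out of the slopes. Average each gene's slopes with weights of 1/(standard error)², then rank and search. Finally, redo the averages from about 100 random draws of conditions at several sizes. If the motif-slope correlation keeps climbing, noise probably still weakens it.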